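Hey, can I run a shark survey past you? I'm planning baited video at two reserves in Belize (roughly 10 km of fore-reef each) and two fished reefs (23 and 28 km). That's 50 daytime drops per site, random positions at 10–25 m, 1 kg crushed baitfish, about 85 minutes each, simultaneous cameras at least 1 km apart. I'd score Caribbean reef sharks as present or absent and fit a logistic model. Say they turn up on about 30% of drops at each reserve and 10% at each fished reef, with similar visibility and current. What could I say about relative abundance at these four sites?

You could say that Caribbean reef sharks are relatively more abundant on the two reserve fore-reefs than on the two fished ones, turning up about three times as often per drop.

That's about 30 positive drops out of 100 against 10 out of 100, giving an odds ratio near 3.9, with a rough 95% interval of 1.8 to 8.4 if drops are treated as independent. Presence isn't a head count, so I'd report it as an abundance index, but at these frequencies it is far from saturating.

I did wonder about putting the same effort into reefs of different lengths, since you'd have five drops per kilometre in the reserves and about two at the fished sites. But each randomly placed camera samples its own surroundings, and its chance of seeing a shark depends on local density, however much reef lies beyond. Covering a larger share doesn't raise the expected proportion of positive drops. It would take something like sharks following cameras between drops to do that, and single small baits with simultaneous cameras a kilometre apart give little scope for it. You don't need to scale effort to reef length.

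With bait, duration, depth, visibility and current comparable, the straightforward reading holds. Fit site in the model, contrast the two reserves with the two fished reefs, and show all four proportions with their intervals so people can see the agreement within each pair.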